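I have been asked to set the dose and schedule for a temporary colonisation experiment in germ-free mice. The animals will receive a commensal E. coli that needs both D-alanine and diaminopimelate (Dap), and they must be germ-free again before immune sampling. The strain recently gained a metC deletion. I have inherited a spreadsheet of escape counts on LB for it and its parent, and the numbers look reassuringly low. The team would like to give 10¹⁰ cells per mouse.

I should get escape frequencies on osmoprotective agar before approving any dose. Both requirements concern the wall, and an escapee with a flimsy wall may burst on LB yet survive somewhere gentler. The spreadsheet could be low by around tenfold for D-alanine, and it may flatter the new deletion. I can't just apply a multiplier, since that estimate rests on few strains and osmotic rescue is only the likely explanation.

I'll autoclave 75 g/L brain-heart infusion plus 20 g/L agar in one bottle and 200 g/L sucrose plus 10 mM magnesium sulfate in another, then mix them equally. For both this and LB, I need plates lacking D-alanine, lacking Dap, lacking both, and fully supplemented for viable counts. D-alanine goes in at 200 µg/mL and Dap at 50 µg/mL. The single omissions matter because losing metC can increase slow Dap escape.

The same washed, independent cultures of parent and derivative will go on everything. I'll keep them at 37°C until counts plateau and restreak each candidate on the selective medium that produced it, so that I don't reject fragile ones.

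Each frequency is confirmed escapees over viable cells plated. I'll report these and the strain ratios by medium, with confidence intervals. Blank plates give a 95% upper bound of three over cells plated.

For dosing, expected escapees equal total cells administered times the higher frequency with both supplements absent. I expect that frequency to be very low, but supporting fewer than one escapee per 10¹⁰ cells takes over 3 × 10¹⁰ cells on each medium without a colony.

The sampling date needs a separate clearance pilot in mice. I'll keep the metC deletion for that even if the plates show no significant benefit, since it can still make clearance more consistent.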